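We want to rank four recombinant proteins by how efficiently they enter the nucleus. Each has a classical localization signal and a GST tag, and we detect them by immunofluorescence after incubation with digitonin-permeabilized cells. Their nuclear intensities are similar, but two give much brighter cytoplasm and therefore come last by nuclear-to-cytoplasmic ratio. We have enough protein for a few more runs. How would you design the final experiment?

Your ranking may reflect how strongly each protein sticks to residual cytoplasm. Two cargoes with equal import will differ twofold in ratio if one leaves twice the cytoplasmic signal, and more replicates will preserve that error.

The key change is to include 0.01% Triton X-100 during transport. Make a 1% intermediate stock and dilute it a hundredfold into the mix. At this dose, nuclei can keep their barrier while nonspecific binding falls.

Begin with a pilot comparing Triton, 10 mg/mL BSA and neither, all processed identically. Triton may have a slight edge, although support across cargoes and cell types is thin. Finish each incubation by testing exclusion of a dextran near cargo size and of a PARP antibody, leaving detergent out of the staining. Include 0.25% Triton to show that opened nuclei stain. Adopt the lowest-background condition with intact nuclei for all four proteins.

Then incubate each at 1 µM with importins α and β1, NTF2, Ran and energy for one hour at room temperature. Include receptor-free and energy-free controls, and rank using at least 30 cells per condition.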